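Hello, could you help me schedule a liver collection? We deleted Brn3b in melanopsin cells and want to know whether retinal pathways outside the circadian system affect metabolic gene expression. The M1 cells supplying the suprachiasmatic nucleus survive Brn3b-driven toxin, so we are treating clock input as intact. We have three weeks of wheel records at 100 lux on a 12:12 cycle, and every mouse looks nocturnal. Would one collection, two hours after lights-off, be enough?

Hold off on booking it. Those surviving cells still express some Brn3b, and deletion can shrink them and weaken entrainment, so timing differences could masquerade as metabolic effects.

Compare genotypes over your last eight recorded days, looking for lower chi-square periodogram peaks, earlier and more scattered onsets, and more light-phase counts relative to total counts. The evidence is limited, so let your records set the magnitude. If entrainment is weaker, collect around the clock and account for each animal's onset. Either way, survival alone cannot justify calling a liver difference clock-independent.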